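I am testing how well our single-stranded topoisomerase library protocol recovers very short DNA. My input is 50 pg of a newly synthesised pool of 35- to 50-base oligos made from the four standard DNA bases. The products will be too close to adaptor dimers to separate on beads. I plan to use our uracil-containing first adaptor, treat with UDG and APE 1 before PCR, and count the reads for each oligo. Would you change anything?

Keep the digestion: add 1 µL each of UDG and APE 1 to the 50 µL PCR mix and incubate for 15 minutes at 37°C. Then fill in at 72°C for five minutes before denaturing and cycling.

This treatment causes trouble when inserts themselves contain uracil, as in ancient DNA, where it can erase the 3′ C-to-T signal. Your fresh, standard-base oligos have essentially none. An enzyme-free dSpacer adaptor would therefore protect nothing and would suppress dimers less effectively at your input. Go ahead as planned, with a blank.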